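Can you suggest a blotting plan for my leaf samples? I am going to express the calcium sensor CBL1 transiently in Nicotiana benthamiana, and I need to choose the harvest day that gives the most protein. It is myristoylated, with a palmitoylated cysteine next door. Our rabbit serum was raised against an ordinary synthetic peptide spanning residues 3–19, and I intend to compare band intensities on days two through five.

Your immunogen lacked the lipids that CBL1 carries at that end. Gly2-dependent acylation prevents one comparable serum from seeing intact Plasmodium calpain fragment fusions, even though its immunogen omits Gly2. Allow for the same risk in leaves, where a blank lane would not establish failed expression.

Express wild-type and G2A CBL1 with C-terminal YFP. Blot with anti-GFP, then strip and apply your serum. Clearly less serum signal per unit of tag in wild type indicates undercounting. Harvest on the day when the wild-type anti-GFP band peaks.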